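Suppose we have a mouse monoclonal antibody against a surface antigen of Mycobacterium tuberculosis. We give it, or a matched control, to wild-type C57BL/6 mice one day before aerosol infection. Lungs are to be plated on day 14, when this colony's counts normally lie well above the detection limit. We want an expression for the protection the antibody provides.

The usual estimate compares day-14 counts, and it falls short when controls sit too low. Let C be the mean control burden and L the detection limit, both in log10 colony-forming units. An antibody effect D leaves treated animals at T = C − D. Counting requires T ≥ L, so the largest measurable effect is C − L.

Mice with humanized Fcγ receptors can have a reduced C at two weeks, which favors redosing and harvesting around day 21. Our mice are wild-type, so that reduction does not apply. We keep day 14 and calculate D = C − T.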